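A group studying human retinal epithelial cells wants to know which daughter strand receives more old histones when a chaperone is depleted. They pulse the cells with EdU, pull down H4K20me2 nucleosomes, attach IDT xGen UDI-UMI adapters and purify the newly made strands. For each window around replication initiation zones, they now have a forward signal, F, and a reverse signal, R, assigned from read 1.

Most people would write (F − R)/(F + R), assuming from Y-adapter geometry that read 1 matches the new strand. The quantity wanted is (W − C)/(W + C), where W and C are the true nascent forward and reverse signals. These adapters reportedly yield the complement, so W = R and C = F. Substitution gives **(R − F)/(R + F)**, meaning that the first formula exchanges leading and lagging.

Apply this reversal once. Its premise is thinly documented, so confirm that identically processed H4K20me2 from MCM2-2A cells shows its known leading-strand preference.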